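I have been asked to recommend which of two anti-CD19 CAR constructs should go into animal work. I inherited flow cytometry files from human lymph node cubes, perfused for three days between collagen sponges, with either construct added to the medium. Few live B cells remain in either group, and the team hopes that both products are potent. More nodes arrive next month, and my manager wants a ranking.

I cannot rank these until I know why the B cells disappeared. Lymphocytes wash out of sponge-mounted tissue and viability suffers, so low counts need not mean killing.

I will repeat this in 0.5% agarose without sponges, setting four 3 mm cubes in 300 µL at 40 °C and perfusing once it gels. Tissue cells divided by tissue plus medium cells will give me retention, and fresh pieces will anchor viability.

The pores sound too small for T cells, but a few CAR T cells get in anyway and measurably deplete B cells, so the gel stays on. At 24 hours I will add one CFSE-labeled T cell per resident B cell to the medium, then harvest 48 hours later. Each donor needs a chamber for each construct and another for untransduced cells.

My ranking will rest on live B cells relative to that control. I will score entry separately in sections, because more infiltration need not mean more killing. Support for this model is limited, so I will check consistency across donors and make no claims about patients.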